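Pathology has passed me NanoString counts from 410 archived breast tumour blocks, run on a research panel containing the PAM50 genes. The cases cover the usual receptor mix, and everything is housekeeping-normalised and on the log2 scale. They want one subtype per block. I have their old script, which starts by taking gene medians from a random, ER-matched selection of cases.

Counting probes won't make subtypes overlap less, so borderline blocks will flip with the selection, even a generous one. I'll use the script only for starting labels. Then I'll average each gene within each subtype over all 410 blocks, and average those averages without weights, dropping Normal-like if sparse. Subtracting that from the original log2 values and classifying afresh should remove most flips, since whole-group means barely move. I can't assume the size of the gain on NanoString, so I'll compare calls pairwise across ten random starts.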